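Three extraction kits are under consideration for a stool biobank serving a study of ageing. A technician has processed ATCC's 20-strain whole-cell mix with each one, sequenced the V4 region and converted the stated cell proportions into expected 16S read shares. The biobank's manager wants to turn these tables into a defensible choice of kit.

A mock's reads reflect both the cell product and the kit. Before rescaling, observed share equals expected share times a product effect times a workflow effect. The product effect can dominate: this mix can yield over 30% Bacillus instead of 6%. A kit that loses Bacillus would then look best.

Changing products separates the effects, so extract a second supplier's mock alongside it, in duplicate with every kit, and calculate observed-to-expected genus ratios. Severe distortion common to all kits but confined to one mock implicates that product. Report it, and rank on the other. Evidence across lots is sparse, so try another.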